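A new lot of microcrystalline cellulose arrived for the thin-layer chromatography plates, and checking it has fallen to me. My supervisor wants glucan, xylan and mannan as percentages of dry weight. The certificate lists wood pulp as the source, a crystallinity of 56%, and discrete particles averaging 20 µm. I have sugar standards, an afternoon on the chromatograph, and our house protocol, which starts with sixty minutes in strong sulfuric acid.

The peaks I will integrate come from two stages of chemistry. Strong acid swells and dissolves the cellulose, and hot dilute acid then cuts the chains into single sugars. Whatever stays solid never reaches the detector.

That matters for certain coarse, agglomerated microcrystalline grades, where sixty minutes leaves cellulose behind and makes the hemicellulose share look too large. Those call for ball-milling and a trial of four hours' swelling at room temperature. My lot is also microcrystalline, but it consists of separate 20 µm particles. There are no large agglomerates for the acid to work through, so the house protocol is the right choice.

My working order is as follows.

1. I dry some powder and put about 5 mg into each of three tubes, recording the exact weights.
2. I wet each portion thoroughly with 50 µL of 72% (w/w) sulfuric acid.
3. I leave the tubes at room temperature for sixty minutes.
4. I cautiously dilute each with 1.45 mL of water, then give samples and sugar recovery standards one hour at 121 °C in the autoclave.
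5. I spin the cooled tubes, inspect the bottoms for solids, and measure the sugars in the liquid.

To get a polymer's mass, I multiply its sugar concentration by the hydrolysate volume, by any further dilution factor, and by 0.90 for glucose and mannose or 0.88 for xylose. I then divide by the fraction of the matching standard that survived. Dividing that mass by the dry sample weight and multiplying by 100 gives the percentage.

The three values should come to within a few points of 100 without any normalising. That is my ordinary check on a run, and once it passes, the figures can go to my supervisor.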